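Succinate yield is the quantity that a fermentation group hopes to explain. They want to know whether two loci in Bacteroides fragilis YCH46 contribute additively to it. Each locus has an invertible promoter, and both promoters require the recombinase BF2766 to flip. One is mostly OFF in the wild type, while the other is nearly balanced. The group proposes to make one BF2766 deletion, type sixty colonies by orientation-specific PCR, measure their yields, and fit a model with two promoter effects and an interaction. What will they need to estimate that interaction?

Write the mean yields as Y11, Y10, Y01 and Y00, where 1 means ON. The interaction is I = Y11 − Y10 − Y01 + Y00. It cannot be estimated if any combination is missing, however many colonies are measured.

Now consider how the combinations arise. A cell without BF2766 cannot flip either promoter, so its descendants repeat its state. If a combination has frequency p, the chance of missing it in n independent draws is (1 − p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p). Colonies from one frozen founder would count as only one draw. In YCH46, deletion can return a single combination, and shared ancestry is a plausible but unconfirmed reason.

The first step is thus to type a few mutants from each of several independent lineages. Keep them if they cover all four states. If they differ by lineage, screen more lineages for common states. If all match or a rare state is absent, create new draws by restarting and stopping inversion, which yields all four in this strain.

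1. Put BF2766 into a confirmed mutant on a replicating, nonintegrating plasmid, and grow under selection.
2. Confirm both orientations of each promoter by PCR, trying longer passage if one is missing.
3. Passage several independent cultures without antibiotic, plate, and identify sensitive colonies.
4. Type about 30. For an absent state, approximate p as the product of its two orientation frequencies, measured by quantitative PCR in those cultures. The formula gives about 30 independent clones for p = 0.1 and 600 for p = 0.005.
5. Restreak, and verify loss of the plasmid and gene and stability of the orientations after passage.

If curing fails or a state never appears, try allelic exchange.

Finally, in YCH46, locking the OFF-biased promoter ON raises expression from the other ON locus by tens of times, without a reciprocal effect. A nonzero I could therefore reflect altered transcription. Measure both loci's transcripts in all four strains, and report them beside I calculated from replicate fermentations.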